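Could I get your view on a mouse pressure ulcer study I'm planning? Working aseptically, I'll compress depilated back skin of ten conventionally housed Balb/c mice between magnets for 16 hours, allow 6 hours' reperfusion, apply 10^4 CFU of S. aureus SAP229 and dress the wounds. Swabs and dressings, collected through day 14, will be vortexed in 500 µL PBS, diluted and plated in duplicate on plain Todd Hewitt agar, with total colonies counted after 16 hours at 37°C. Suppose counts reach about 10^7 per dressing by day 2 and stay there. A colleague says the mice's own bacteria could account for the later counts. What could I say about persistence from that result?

Your colleague's mechanism is plausible. Todd Hewitt agar grows resident staphylococci and enterococci, aseptic technique won't keep them out for two weeks, and a moist, dressed ulcer can support them in large numbers. Some of your colonies may well be residents, and the total alone won't tell you how many.

The size of that contribution matters, though. Even if half the colonies were residents, you would overestimate S. aureus by only 0.3 log. For persistence to be false, your strain would have to virtually disappear while other organisms replaced it at about the same density. You are giving a capable wound pathogen a head start on ischaemic, dying tissue under a dressing, where immune clearance is poor. Mixed colonisation is credible there, but complete displacement within 14 days is much less likely. It would also often show on the plates as a shift away from uniform, cream to golden colonies, although pigment can be weak at 16 hours.

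The other question is whether you are counting growth in the dressing itself. That could inflate the numbers relative to the tissue burden, especially if dressings stay on for days. Repeated recovery from wound swabs and freshly replaced dressings would show that the wound remains a source, though it wouldn't establish deep invasion.

I would read that result as a sustained wound burden, most likely reflecting SAP229 that established itself and persisted through day 14. Report the figures as total recoverable CFU, and check colony identity before assigning the full 10^7 to your strain. SAP229 is a bioluminescent strain, so imaging the plates you already have should give the fraction directly, once you have confirmed that your stock glows. Alternatively, plate the day 2, 7 and 14 samples in parallel on chromogenic S. aureus agar. I expect that check to support persistence.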